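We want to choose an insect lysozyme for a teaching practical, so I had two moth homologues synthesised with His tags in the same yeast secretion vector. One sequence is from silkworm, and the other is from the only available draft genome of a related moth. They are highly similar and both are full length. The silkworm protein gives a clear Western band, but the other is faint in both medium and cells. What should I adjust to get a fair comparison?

The usual first move is to load more sample or adjust induction. Neither helps if the draft genome specified the wrong protein, which synthesis would have copied exactly.

Get an independent sequence, from separate transcript reads or by sequencing the moth's cDNA, and confirm the silkworm entry too. Another database's copy of the same assembly does not count. Align the versions with several insect lysozymes and inspect every residue, especially missing conserved cysteines, new prolines and mismatches next to gaps. Check the underlying DNA for a briefly shifted frame.

Full length and high similarity are not enough. The RefSeq gH of rhesus lymphocryptovirus has both, yet a probable assembly error near residue 614 removes a cysteine and cripples expression. That is only one gene, so your entry may well be sound.

If reads and conservation favour another version, correct just that segment and express it beside both originals. Compare unsaturated dilution series, using equal total protein for lysates and matched culture fractions for media. If the sequences agree or correction fails, investigate transformant variation, solubility and real biological differences.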